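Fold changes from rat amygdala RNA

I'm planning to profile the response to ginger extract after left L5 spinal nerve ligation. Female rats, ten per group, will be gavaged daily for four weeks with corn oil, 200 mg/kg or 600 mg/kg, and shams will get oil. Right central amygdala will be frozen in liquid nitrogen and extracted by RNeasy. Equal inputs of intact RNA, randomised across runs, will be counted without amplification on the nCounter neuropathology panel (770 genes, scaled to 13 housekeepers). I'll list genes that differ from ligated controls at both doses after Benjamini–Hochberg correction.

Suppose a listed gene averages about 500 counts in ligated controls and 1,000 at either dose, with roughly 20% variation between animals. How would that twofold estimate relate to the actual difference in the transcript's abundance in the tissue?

A transcript in the amygdala spends a few minutes in ischaemic tissue during dissection, then stops turning over on freezing and is protected from RNases by the lysis buffer. Most messages change little in that interval, and both groups share the delay. The molecule is then hybridised and counted without amplification. Its capture efficiency is the same in both groups and cancels in the ratio.

Counting noise at 500 to 1,000 counts is roughly 3 to 4%, and these levels are well above background and below saturation. Normalisation could create a doubling only if the 13 housekeepers collectively halved, which is unlikely and would be visible with equal RNA inputs.

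Selecting significant genes from 770 can inflate estimates, but mainly for effects near the detection threshold. With 20% variation and ten rats per group, the standard error of the ratio is roughly 9%, putting a doubling seven to eight standard errors from no change on a log scale. Such a gene would be listed almost every time, so selection adds little bias.

The estimate should therefore closely reflect a real, approximately twofold difference in the transcript's abundance in the sampled tissue, with a rough 95% interval of 1.7 to 2.4.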